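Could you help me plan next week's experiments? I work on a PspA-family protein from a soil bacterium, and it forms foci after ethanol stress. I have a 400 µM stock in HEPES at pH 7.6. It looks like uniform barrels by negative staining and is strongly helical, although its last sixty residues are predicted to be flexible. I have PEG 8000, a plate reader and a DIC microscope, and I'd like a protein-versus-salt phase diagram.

Take the barrels apart before the protein meets PEG or salt. They may hold those flexible residues folded, so crowding your stock could yield aggregates even if the subunits can condense.

1. Borrow light scattering and circular dichroism instruments and titrate urea. Use the minimum that removes the barrels while retaining the core. Some helix loss is expected, but abandon this route if the core goes first.

2. Carry that concentration into every test well. For a 3 M target, prepare 48 µM protein in 4 M urea, then add one volume of 2 M urea, 200 mM NaCl and 20% PEG, all in HEPES.

3. Include protein controls lacking urea, lacking PEG and salt, and lacking all three.

4. At room temperature, record turbidity at 350 nm at five minutes, and score droplets by DIC at fifteen. Test fluidity separately by watching for fusion.

5. Make an assembly-defective mutant. Its condensing without urea would argue against a denaturation artifact. Build your diagram with it, because urea probably shrinks the droplet region.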